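Where does the error go when a model is told something untrue? A crystallographer who labels a protein's manganese atom as zinc gives it too many electrons. The software cannot change the element, so it can report a site only about four-fifths occupied instead.

In magnetic resonance analysis of fat, allowing one signal shape per crystal form can report a form that is absent, probably because its term collects signal that another shape misses. In both cases, an adjustable quantity pays for a rigid assumption.

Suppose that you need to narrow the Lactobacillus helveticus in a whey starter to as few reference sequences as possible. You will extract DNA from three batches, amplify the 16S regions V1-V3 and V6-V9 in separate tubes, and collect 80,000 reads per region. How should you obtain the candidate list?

A joint SMURF reconstruction is rigid about proportions: each reference must contribute equally to all regions it amplifies. Reference abundances, like occupancy or crystal fraction, remain adjustable. Because the model fits counts instead of intersecting lists, a PCR surplus can recruit references that amplify in only one region, and sequencing errors add near-identical ones. Combining helps on average, but may lengthen your list.

1. Reconstruct the community from each region alone and jointly, with identical settings.
2. Collect every L. helveticus group, split its frequency equally among its members, and normalize within the species to proportions p.
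3. Report each run's ambiguity, exp(−Σ p ln p).
4. Provisionally keep the least ambiguous list, and check it against both regions' reads.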